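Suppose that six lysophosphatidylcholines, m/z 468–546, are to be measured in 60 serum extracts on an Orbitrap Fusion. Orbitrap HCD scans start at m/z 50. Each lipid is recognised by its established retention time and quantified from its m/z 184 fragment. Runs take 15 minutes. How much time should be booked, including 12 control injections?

The booking depends on whether one scan window can serve, since a window reaching very low may lose sensitivity at its top. On a Fusion, fragments above roughly five times the first mass can be weakened, probably through poor transmission. Laboratories differ on this, so anyone needing full spectra should check standards, and consider starting near 85 with a separate acquisition for smaller fragments.

That loss matters only when a needed ion lies above the limit, here about 250. These precursors do, but the only ion read from their HCD spectra is at 184. Keep the start at 50 and inject each extract once. The 72 injections require 18 hours.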